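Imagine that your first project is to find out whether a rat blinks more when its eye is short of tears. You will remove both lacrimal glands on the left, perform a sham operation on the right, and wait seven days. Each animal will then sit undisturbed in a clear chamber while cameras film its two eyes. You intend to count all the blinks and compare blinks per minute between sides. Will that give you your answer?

Yes, it will. Some of you may hesitate, because day seven in this model is just when counting every blink can get you into trouble. But remember what that trouble requires: a filament pressing on the cornea and then coming away. In male Wistar rats at that stage, the dry eye blinks less than the sham eye during the press, yet often blinks just afterward. Lump those together and a reduced pressure response looks like hypersensitivity. That is why we score the two phases separately in a touch test.

Now, what touches the cornea in your chamber? Nothing does. There is no press and no release, and every blink belongs to the quantity that you set out to measure.

So count the blinks of each eye, divide by the minutes for which you observed it, and take the difference between sides within each rat. Expect the dry side to be higher. Call the result spontaneous blink rate, since it doesn't establish sensitivity to touch, and run the analysis just as you planned.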